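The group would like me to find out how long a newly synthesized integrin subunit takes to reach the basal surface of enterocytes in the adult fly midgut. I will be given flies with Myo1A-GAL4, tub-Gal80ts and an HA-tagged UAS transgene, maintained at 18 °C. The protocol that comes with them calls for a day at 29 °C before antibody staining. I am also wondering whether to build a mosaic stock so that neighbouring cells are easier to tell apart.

A delivery time needs a known starting place. After a whole day of synthesis, integrin could already be at the basal surface, and I couldn't say when any of it had set out.

Before building mosaics, I should look much earlier. In some fly epithelia, a couple of hours of Gal80ts inactivation can give antibody signal in isolated cells while the protein is still in the endoplasmic reticulum (ER). That would solve both of my problems, but the gut needs its own test.

I'll keep one set of siblings cold, warm another for two hours, and warm a third overnight. All will be stained for HA and Calnexin and imaged from lumen to base, with particular attention to puncta near the nucleus. If cold guts stain, I must stop the leak first. If nothing stains, I'll check the flies and antibody. Signal only after overnight warming means trying a longer pulse, while merged patches mean trying a shorter one.

When cold guts are blank and separate cells show ER signal, I'll move pulsed flies back to 18 °C and begin with dissections at 0, 1, 2 and 4 hours.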